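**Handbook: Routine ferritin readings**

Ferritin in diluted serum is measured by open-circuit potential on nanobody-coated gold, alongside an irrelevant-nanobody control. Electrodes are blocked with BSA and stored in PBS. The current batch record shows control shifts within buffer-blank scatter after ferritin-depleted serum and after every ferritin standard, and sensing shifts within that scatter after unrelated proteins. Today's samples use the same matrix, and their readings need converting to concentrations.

Overnight lysozyme conditioning is useful when protein contact shifts a blocked control's potential and corrupts subtraction. This batch's controls stayed flat after protein exposure, so keep the standard procedure.

1. Calculate each electrode's change from baseline, because starting potentials differ.
2. Subtract the control change from the sensing change to remove shared drift.
3. Require a response three standard deviations beyond the protein-exposed control mean, in the binding direction, to distinguish ferritin from background.
4. Convert qualifying responses using this batch's calibration curve, since sensitivity varies between batches.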